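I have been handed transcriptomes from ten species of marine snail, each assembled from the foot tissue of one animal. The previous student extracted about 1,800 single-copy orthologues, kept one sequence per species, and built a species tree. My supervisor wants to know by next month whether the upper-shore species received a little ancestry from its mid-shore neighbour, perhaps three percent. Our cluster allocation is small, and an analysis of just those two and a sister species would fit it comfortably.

One sequence per species carries little information about population sizes, and an assembled transcript can blend two alleles. Both are suspected reasons why a decisive bpp verdict on weak introgression can change with the species included and the other events modelled. I therefore cannot rely on three species. Agreement among triplets or with summary tests would not protect me, and simulating my reduced model cannot reveal what it omits.

First, I will launch all ten species on the fixed tree, splitting loci into random halves for economy and replication. Runs may take days, so I will time a pilot.

Second, I need to identify major gene flow elsewhere, including between ancestors and between sisters, remembering that triplet summary tests miss the latter. I will fit candidates in both directions with `thetamodel = linked-msci`, which holds population size constant across each event. If an introgression time sticks at a divergence time, I will try the adjoining branch, then both placements together.

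Third, while waiting, I will test my event in triplets with different third species, and in sets of about five containing lineages involved in the major events.

Fourth, I will fit the intermediate and full sets with and without those events.

Fifth, for each direction I will put a uniform prior on the introgression probability φ and calculate B ≈ Prior(φ<ε)/Posterior(φ<ε), using ε=0.01 and then 0.001. B>100 supports the event, and B≤0.01 rejects it.

Finally, I will tabulate φ, its interval and B across sets, models and halves, and inspect both snails' population size (θ) intervals. I will claim introgression only if support persists, including with all ten. Conflict means unresolved, since even the full run could be wrong. I would then request phased sequences and more individuals, especially upper-shore snails, although that remedy is untested. The evidence for this sensitivity is thin, and my table will show whether it applies here.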